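A cell biologist would naturally assume that a cell bearing the marker O4 is becoming a myelin-forming oligodendrocyte. Yet in rat fat stromal cells, the factor Sox10 alone induces O4 without full conversion, so success is overcounted. A marker's reputation can outrun the settings in which it was earned.

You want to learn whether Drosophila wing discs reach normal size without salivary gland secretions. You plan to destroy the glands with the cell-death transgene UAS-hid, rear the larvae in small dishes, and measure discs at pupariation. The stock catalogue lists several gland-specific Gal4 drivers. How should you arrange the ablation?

Trusting one label to choose the cells risks including others that share it.

| Cell culture | Larva |
|---|---|
| O4 | Catalogued driver |
| Incompletely converted cells | Other tissues probably expressing Gal4 |
| Conversion overstated | Need for glands overstated |

Here the price is the whole sample, since AB1, C147, T155 and 34B give no surviving larvae with hid. Rescoring cannot help, so the choice must be right before the cross.

Choose GawB-derived hsp70-Gal4 and give no heat shock. Its constant activity in larval glands is a peculiarity that you have to know. Check with GFP that only glands fluoresce, then cross to hid. Keep animals at 25°C, never reaching 30°C, on fresh, moist yeast paste, and verify that the glands are gone before measuring discs.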